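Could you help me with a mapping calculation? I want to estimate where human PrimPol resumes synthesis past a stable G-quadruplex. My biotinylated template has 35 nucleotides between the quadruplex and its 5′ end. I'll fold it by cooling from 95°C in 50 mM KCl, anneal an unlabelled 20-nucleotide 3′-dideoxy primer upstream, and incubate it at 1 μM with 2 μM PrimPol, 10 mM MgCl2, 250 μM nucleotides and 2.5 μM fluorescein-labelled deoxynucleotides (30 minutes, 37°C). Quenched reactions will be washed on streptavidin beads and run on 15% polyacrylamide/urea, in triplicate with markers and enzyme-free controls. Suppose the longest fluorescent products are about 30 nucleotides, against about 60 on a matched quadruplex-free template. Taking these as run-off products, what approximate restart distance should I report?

Let's draw the template with the primer on its 3′ side, then the quadruplex, then 35 nucleotides running to the 5′ end. A new primer made beyond the quadruplex grows towards that end, so a 30-nucleotide run-off leaves 35 minus 30, or five, nucleotides uncopied after the structure.

Before trusting that, we should ask whether the annealed primer could be the source of the signal. It has no label and no 3′ hydroxyl, and PrimPol has no proofreading exonuclease to remove the block. A trace of unblocked primer could extend up to the quadruplex and give a short labelled band, but it would have to be abundant enough to rival new synthesis, which is unlikely for a properly made dideoxy oligonucleotide. Any that ran through to the end would be well over 55 nucleotides. New priming is therefore the natural reading, and the 60-nucleotide control products show that 30 isn't simply the enzyme's length limit.

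Next we ask whether fluorescein distorts our ruler. Labelled nucleotides are only about 1% of the pool, so most visible 30-mers should carry one dye. Together with a 5′ triphosphate, that might shift their apparent size by roughly one to three nucleotides, depending on the markers. This prevents us from naming an exact base, but we would need a much larger shift to turn a nearby restart into a distant one.

So we report that PrimPol reprimes roughly 5 nucleotides downstream of the quadruplex, starting at about the sixth template position, with a sizing uncertainty of a few nucleotides. Because we used the longest products, this is the closest detectable restart. Shorter products could reflect either later starts or incomplete extension.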